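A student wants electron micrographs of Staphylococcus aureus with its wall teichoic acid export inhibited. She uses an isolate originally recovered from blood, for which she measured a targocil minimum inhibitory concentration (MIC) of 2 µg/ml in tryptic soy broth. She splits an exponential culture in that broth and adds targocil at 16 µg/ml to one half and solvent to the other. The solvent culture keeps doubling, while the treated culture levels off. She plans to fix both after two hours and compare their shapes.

**Question 1. When is a multiple of the MIC a poor guide to whether this drug is working?**

It is a poor guide when cells are moved into conditions unlike those of the MIC test, especially conditions in which they do not multiply. S. aureus in human serum keeps adding wall teichoic acid while its viable count stays flat, and targocil can leave the D-alanylated polymer above broth levels even at very high doses. There is then no growth for the drug to stop, so an incomplete block goes unnoticed. Such work calls for inhibitors of different steps and direct measurement of the polymer.

**Question 2. Does that difficulty affect her experiment?**

It does not. Her cells are multiplying in the same broth in which she measured their MIC, and the isolate's origin in blood does not change that. Growth can report drug activity here, and the treated culture has stopped while its control continues. Poor performance in serum is no evidence of failure in growing broth cultures. She can use eight times the MIC as planned, without adding other inhibitors or extracting the polymer.

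**Question 3. How should she carry out the comparison?**

1. She should grow at least three independent cultures to early exponential phase and split each in two.
2. She should add 16 µg/ml targocil to one half and an equal volume of solvent to the other.
3. She should follow optical density to confirm the growth arrest in each pair.
4. After two hours, she should fix and process both halves identically.
5. She should measure cell diameter, wall thickness and septal shape on coded images, treating each independent culture as one replicate.

She can then report the differences as the effects of targocil on growing cells in this broth.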